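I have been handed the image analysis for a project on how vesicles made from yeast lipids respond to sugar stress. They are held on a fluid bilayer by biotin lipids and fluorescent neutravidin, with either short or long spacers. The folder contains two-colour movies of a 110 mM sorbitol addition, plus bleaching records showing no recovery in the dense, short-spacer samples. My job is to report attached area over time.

My first thought is to fill in each neutravidin outline, since a frozen layer ought to stay continuous. But those records only tell me that the bonds hardly diffuse. Sorbitol draws water out, some collects in blisters, and stretched bonds feel a much stronger push toward places where the membranes remain close. They can move without letting go. Filling holes would therefore count lifted membrane as attached.

I will trace the outline in each frame, because it should grow, and subtract every dark region that matches a lipid dome. The dense, short-spacer samples need the most care. Hole size scales as √(αz/K), with α the Darcy water mobility, z the gap height and K the membrane water permeability. Low α and z mean tiny peripheral holes that smoothing could erase. Long spacers should give larger, more widespread ones, though I trust this only qualitatively.

I will also sum background-subtracted linker signal over the attached area, since conservation is not firmly established. Any early loss beyond photobleaching would suggest breakage. Later frames need separate treatment because budding or healing may intervene.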